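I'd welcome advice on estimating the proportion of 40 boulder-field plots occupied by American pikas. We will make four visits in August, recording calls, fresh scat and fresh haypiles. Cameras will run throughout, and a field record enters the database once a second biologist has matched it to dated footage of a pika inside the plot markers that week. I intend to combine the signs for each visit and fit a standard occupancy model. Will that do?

Yes, it will. Model choice becomes a concern in pika surveys when some detections rest on judgment alone, such as where a call came from or how fresh a pellet looks. With those data, estimating true and false detection for each sign gives an initial occupancy about a quarter below the pooled estimate, and both versions should be reported.

Your footage settles that question. Every detection in your database will have independent confirmation that the animal was a pika, that it was there at the time, and that it was within the plot. A misplaced call or a stale haypile cannot put an empty plot on your occupied list, so a false detection rate would have nothing to describe.

You can still miss residents, including when real sign has no matching footage, and the standard model uses your repeat visits to allow for misses. Score each visit 1 if it has any confirmed record and 0 otherwise, giving a four-digit history per plot. Describe the footage matching in your methods, fit the standard model, and report its occupancy estimate with an interval.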